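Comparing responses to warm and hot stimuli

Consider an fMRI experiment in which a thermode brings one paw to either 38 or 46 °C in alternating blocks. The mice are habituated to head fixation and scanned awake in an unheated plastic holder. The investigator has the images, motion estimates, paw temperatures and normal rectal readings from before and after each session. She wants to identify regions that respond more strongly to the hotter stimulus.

A normal rectal reading can mislead when an anesthetized mouse is kept warm by its floor alone. Its entire heat deficit then crosses a small contact patch, which may become hot enough to act as a second painful stimulus. Here the animals maintain their own temperature and the holder supplies no heat, so no such patch can form. The standard analysis applies. Model the two block types separately, include motion regressors, calculate the hot-minus-warm contrast for each animal, and test it across animals with correction for multiple comparisons.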